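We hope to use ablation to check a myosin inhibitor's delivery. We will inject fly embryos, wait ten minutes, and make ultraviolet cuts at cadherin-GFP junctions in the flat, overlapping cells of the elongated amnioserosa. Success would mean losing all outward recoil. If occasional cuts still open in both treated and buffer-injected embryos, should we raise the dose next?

Your test rests on rare responses to a shot whose full damage you can't see. When an intervention sometimes catches a second structure, the exceptions may track those accidents, and need not respond to a treatment aimed at the first.

This tissue mostly moves inward after cutting. Its nuclei often underlie junctions, and outward cases correlate with hitting them, for unknown reasons. You could mistake those cases for residual tension and overdose embryos in which the drug already works.

Hold the dose and add histone-RFP. Take a stack before each shot, keeping the damage zone measured in pilot cuts clear of every nucleus. Reimage afterwards, score hits blind to direction, and tabulate the two together. If buffer-injected embryos stop opening once nuclei are spared, those openings were no measure of tension, and you should test delivery at myosin-rich junctions in a tissue known to recoil.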